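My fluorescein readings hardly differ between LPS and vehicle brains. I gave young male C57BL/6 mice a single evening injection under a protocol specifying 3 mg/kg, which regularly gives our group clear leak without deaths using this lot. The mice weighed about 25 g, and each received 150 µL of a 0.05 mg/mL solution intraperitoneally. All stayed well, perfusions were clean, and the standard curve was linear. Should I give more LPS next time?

**Best answer:** Your working solution is ten times too dilute. At 0.05 mg/mL, 150 µL contains 7.5 µg, which is 0.3 mg/kg for a 25 g mouse. So yes, increase the amount to what your protocol specifies.

More LPS can be the wrong answer when a true 3 mg/kg dose barely produces leak, since 5 mg/kg may already kill some mice. That is when you would try 2 mg/kg on two evenings running. Your animals never received 3 mg/kg, however, and your group already has an effective, survivable single dose for this lot.

Prepare a fresh 0.5 mg/mL solution and have a colleague check the dilution. Give new mice 6 µL per gram at your usual evening time, with vehicle controls and normal welfare monitoring. Leave tracer timing and perfusion unchanged, and normalize brain fluorescein to serum as before.

Neither schedule is guaranteed, given how much results vary between labs. Confirm in a few animals that the corrected dose restores your usual leak and survival, then continue.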